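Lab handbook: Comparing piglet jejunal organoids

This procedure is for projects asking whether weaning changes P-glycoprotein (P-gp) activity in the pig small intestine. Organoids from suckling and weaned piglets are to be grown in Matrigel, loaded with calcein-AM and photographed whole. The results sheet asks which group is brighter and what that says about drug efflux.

1. Record brightness without converting it to efflux. Calcein-AM needs esterase cleavage to fluoresce, and apical-in organoids pump into their own lumen.

2. Don't assume brighter means less P-gp. Colon organoids from mice given human gut microbes look brighter than germ-free ones, although the colonized tissue has more P-gp. That mismatch isn't established in pig jejunum, but don't presume this comparison safe.

3. Image both groups identically with and without a saturating selective P-gp inhibitor, because a persisting gap reveals other contributors.

4. With whole-organoid images alone, enter "unknown" for the activity difference.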